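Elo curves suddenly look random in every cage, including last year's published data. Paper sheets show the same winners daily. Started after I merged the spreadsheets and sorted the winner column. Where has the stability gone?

The stability is almost certainly still there in your mice. You probably sorted the winner column on its own, which detached each winner from its loser, cage and date. The Elo script is now scoring contests that never happened, which explains why even the published data look random.

1. Save a copy of the merged file and leave the originals untouched. Compare ten rows with the paper sheets. Mice beating themselves, or beating animals from another cage, would confirm the scrambling.
2. Rebuild from the original spreadsheets, or restore a version from before the sort. Sorting again won't repair it, because the link between the columns has been lost.
3. Order the whole table by cage, date and trial number, since Elo depends on the sequence of contests. Check that the dates are real dates in one format, and that mouse IDs are unique across cages and cohorts.
4. Run last year's data first with the same starting ratings and K value. Once you reproduce the published curves, run the rest.

If the rows do match the paper sheets, you probably sorted whole rows by winner, so the script is reading each mouse's wins in one block. Restoring chronological order will fix that. If the curves are still wrong, look for winner and loser columns that were in different positions in the files you merged.

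Should no clean electronic copy survive, re-enter the winners from paper. The other columns are probably intact, but check a sample before relying on them. Regenerate any figures or statistics made since the merge, too.

For future merges, keep the raw files read-only, give every trial a row number, and do the combining and sorting in your script. Add a check that the winner and loser are different mice from the same cage, which will catch this sort of accident straight away.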